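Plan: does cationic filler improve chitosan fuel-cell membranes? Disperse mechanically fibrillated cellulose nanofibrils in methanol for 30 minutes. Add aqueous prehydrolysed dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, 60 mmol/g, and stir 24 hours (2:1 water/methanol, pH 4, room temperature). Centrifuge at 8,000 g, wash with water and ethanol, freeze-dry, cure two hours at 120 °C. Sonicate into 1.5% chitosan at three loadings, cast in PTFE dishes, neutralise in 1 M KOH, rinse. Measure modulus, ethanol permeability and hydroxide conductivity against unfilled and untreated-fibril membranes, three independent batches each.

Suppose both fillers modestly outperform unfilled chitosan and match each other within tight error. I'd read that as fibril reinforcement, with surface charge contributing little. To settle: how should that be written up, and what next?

Matching results speak to surface charge only if the two fillers differed in charge inside the finished membranes, and nothing listed measures that. Too little reagent is an unlikely problem, since 60 mmol/g is roughly 30 g of silane per gram of cellulose. Retention is the harder question.

In water and methanol at pH 4 and room temperature, silanols mostly adsorb to cellulose or condense with one another. Bonding to cellulose is driven largely by drying and heating. Here the water and ethanol washes precede the cure, and ethanol dissolves this surfactant-like silane and its small oligomers well. Much of it could therefore leave before being fixed. Some may persist through attraction to anionic sites or as insoluble siloxane, but it then meets 1 M KOH, which attacks both Si–O–C and siloxane bonds. Either step could leave essentially untreated fibrils.

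Alternatively, the coating might survive while its octadecyl chains cause aggregation or exclude water, offsetting a conductivity gain. However, close cancellation across three properties and three loadings would be a considerable coincidence. Nearly identical fillers explain the match more simply, and tight errors cannot exclude a treatment that fails reproducibly.

The write-up should say that both fibril preparations modestly improved the membranes and that the treatment added no detectable benefit, leaving the role of charge unresolved. Silane loss is a substantial risk, though unproven, and it is fairly certain that these data alone cannot show charge to be unimportant. Next, compare treated and untreated fibrils by zeta potential and XPS for silicon and quaternary nitrogen, before and after the same acidic dispersion, KOH and rinsing steps, omitting chitosan because it would mask the signals. If the charge is absent or lost, repeat the comparison with verified, ether-linked quaternised fibrils. If substantial charge survives, the proposed reading becomes defensible for these loadings.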